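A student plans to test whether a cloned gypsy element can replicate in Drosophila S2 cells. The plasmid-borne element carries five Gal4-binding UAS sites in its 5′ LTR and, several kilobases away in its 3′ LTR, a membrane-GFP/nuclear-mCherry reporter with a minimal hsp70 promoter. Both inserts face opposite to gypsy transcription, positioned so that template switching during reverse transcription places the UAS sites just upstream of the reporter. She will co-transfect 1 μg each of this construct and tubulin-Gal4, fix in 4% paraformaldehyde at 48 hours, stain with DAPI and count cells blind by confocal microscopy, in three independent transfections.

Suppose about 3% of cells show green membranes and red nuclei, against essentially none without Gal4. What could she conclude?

If I imagine her conclusion turning out wrong, the weak step is that omitting Gal4 tests only whether fluorescence needs Gal4. Any route by which Gal4 switched on the reporter without reverse transcription would pass that control, and I can see two.

Gal4 might act at a distance on the unchanged plasmid, including around the backbone. But five UAS sites drive a minimal promoter well from close by and much less well from kilobases away. Along the element, gypsy's own insulator should also lie between them. I would expect this route to give, at most, a faint signal across many transfected cells. It would have to be unusually strong to produce distinct green membranes and red nuclei in a small subset.

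Alternatively, the two LTRs might recombine, in bacteria or after transfection. Transfected DNA does recombine, and each cell receives many copies, so I take this more seriously. However, an exchange must fall within the short shared stretch between the two insertion positions to bring both inserts into one LTR. To explain the result, that would have to happen in several percent of transfected cells or more. Some background is plausible, but I think it less likely to account for most of the signal than reverse transcription, which produces this arrangement as a normal part of making the LTRs.

She could reasonably conclude that the result supports gypsy replication through reverse transcription in S2 cells, with about 3% of all cells reporting it at 48 hours. That figure depends on transfection efficiency and is not a rate per element. Nor does it establish integration, since unintegrated cDNA can also express. A primer-binding-site mutant, which should lose nearly all the signal, would confirm the mechanism and measure any background from both alternative routes.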